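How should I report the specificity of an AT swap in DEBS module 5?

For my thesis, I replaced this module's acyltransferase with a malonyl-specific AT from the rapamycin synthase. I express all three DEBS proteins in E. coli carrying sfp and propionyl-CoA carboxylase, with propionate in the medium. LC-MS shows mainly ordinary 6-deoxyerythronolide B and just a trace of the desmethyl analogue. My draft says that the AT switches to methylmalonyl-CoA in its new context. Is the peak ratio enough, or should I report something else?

That draft would credit the enzyme with a preference that may come from the host. Propionate boosts methylmalonyl-CoA, whereas malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. Roughly, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], with S being the whole module's selectivity. A sound malonyl AT can therefore give a twentyfold or greater excess of methyl product. Write "undetermined" until you have raised the malonyl-CoA supply as follows.

1. Install the Rhizobium trifolii malonate importer gene matC and ligase gene matB. This is essential, as malonate alone achieves little. A lacUV5-driven copy at a neutral chromosomal site saves a plasmid. The alternative importers MadLM and MdcF can be toxic on induction.
2. Grow the cells in rich defined medium to an OD600 of 0.6, then cool to 18 °C. Add 0.1 mM IPTG, 20 mM propionate and 20 mM neutralized sodium malonate, and incubate for six days. The other modules still need that propionate.
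3. Run hosts with and without matBC, each with and without malonate. To refine the dose, vary malonate at fixed propionate and follow titre and growth, since high doses slow the cells.
4. Tabulate both absolute titres and their molar ratio for every host and feed. The desmethyl titre itself should climb, and the climb should require both matBC and malonate.
5. Assess the AT from the supplemented cultures. If the ratio hardly changes, check that malonyl-CoA increased, either by LC-MS or with a parallel RppA culture, whose flaviolin absorbs at 340 and 520 nm. If it did, folding or ketosynthase gatekeeping deserves attention.

The ratio can swing more than a hundredfold, enough to reverse your conclusion, although titres may reach only around a milligram per litre. The evidence for those sizes is narrow, so rely on your own controls. Don't try to remove native malonyl-CoA by deleting bioH and withholding biotin. It is unnecessary, and your propionyl-CoA carboxylase needs biotin too.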